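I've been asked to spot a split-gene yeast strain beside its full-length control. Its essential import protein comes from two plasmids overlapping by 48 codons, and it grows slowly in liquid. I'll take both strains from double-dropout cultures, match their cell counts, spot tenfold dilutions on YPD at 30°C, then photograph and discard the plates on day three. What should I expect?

Unequal loading is the obvious worry, but matching the counts covers that. More interesting is that a struggling strain will grow where its markers aren't required. In such conditions, cells that escape their burden can overtake the others. With overlapping halves, one night in rich broth can bring back full-length protein, probably through recombination, which is why propagation needs selection for both plasmids.

For an escapee to spoil later work, though, its descendants must be carried forward. My spots start from selected cells and end in the bin. This is an endpoint test, for which rich plates are acceptable.

I expect smaller colonies and thinner spots from the split strain. I'll use YPD as planned, put both dilution series on one plate, and photograph it on day three.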